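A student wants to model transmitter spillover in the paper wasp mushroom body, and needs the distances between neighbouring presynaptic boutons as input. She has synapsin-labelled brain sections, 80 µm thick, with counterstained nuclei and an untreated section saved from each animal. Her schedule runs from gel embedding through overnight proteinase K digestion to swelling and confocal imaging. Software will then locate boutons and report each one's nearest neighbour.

The distances depend on how many boutons are detected. For roughly random positions at density n, nearest-neighbour spacing scales as n^(−1/3). Detecting a fraction p therefore inflates spacing by p^(−1/3), so missing half adds about a quarter.

Detection in turn depends on brightness. Let R be the dye left in a bouton after gelation and digestion, and V its original volume. Expansion by E gives a concentration R/(VE³), which may sink into background after a single staining. Lowering the threshold then admits false boutons.

The useful change is to enlarge the numerator. Proteinase K need not destroy every binding site, so fresh antibodies can add dye D, giving (R + D)/(VE³). She should wash the digested gels in PBS, repeat anti-synapsin at 1:50, wash, and repeat secondary at 1:250, each for two days at 4 °C. She then washes, expands, and divides distances by E, the ratio of expanded to unexpanded mean nuclear diameter.

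D can be large, but the evidence is qualitative. Once-stained and never-primary gels, imaged identically, will show whether she gains real signal.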